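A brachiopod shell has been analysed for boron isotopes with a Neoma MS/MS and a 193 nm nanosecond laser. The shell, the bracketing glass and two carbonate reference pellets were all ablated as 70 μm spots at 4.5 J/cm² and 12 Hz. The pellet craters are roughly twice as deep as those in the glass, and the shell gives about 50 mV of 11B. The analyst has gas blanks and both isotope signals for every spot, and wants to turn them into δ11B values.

Each recorded signal is the sum of background and ablated boron, so begin by subtracting the gas blank:

r = (11B − blank at mass 11)/(10B − blank at mass 10).

Ablation, ionisation and transmission treat the two isotopes slightly differently. The measured ratio is therefore the true ratio R multiplied by a factor k, giving r_shell = k_shell × R_shell and r_glass = k_glass × R_glass.

These factors drift slowly. For a shell spot midway between two glass measurements, estimate the glass ratio at that moment as

r_glass = (r_before + r_after)/2.

Dividing gives

r_shell/r_glass = (k_shell/k_glass) × (R_shell/R_glass).

Everything now depends on whether the two factors are equal. With this equipment, they can differ when the carbonate is ablated with a wider beam than the glass. The calculated δ11B then comes out high, opposite to what plasma loading predicts. Here, however, every spot was 70 μm across, with a common fluence and repetition rate, so that cause is absent. The deeper pellet craters do not alter this, because it is diameter that needs to agree, even when ablated mass differs about twofold.

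We can thus set k_shell/k_glass to one and use ordinary bracketing. Since the true glass ratio is (1 + δ_glass/1000) times the ratio defining zero on the delta scale,

δ11B_shell = 1000 × [(r_shell/r_glass) × (1 + δ_glass/1000) − 1],

where δ_glass is the accepted value in per mil.

Apply this to each shell spot and then to the pellets. Confirm, as in any session, that the pellets agree with their accepted values within combined uncertainty, with no pattern against signal or B/Ca. Finally, report the shell values with uncertainties that include measurement precision, reproducibility and the uncertainty of the glass value. No beam-size term or repeat ablation is needed.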